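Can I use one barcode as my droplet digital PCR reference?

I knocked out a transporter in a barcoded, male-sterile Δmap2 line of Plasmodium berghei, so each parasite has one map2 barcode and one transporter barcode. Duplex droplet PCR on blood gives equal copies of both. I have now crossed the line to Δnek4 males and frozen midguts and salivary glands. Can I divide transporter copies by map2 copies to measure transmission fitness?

Best answer: That ratio could make a harmless knockout look beneficial, because a male-sterility mutation can also matter after fertilization. In Δnek4 crosses, the Δmap2 barcode holds at 50% in blood but runs lower and erratically in oocysts and gland sporozoites, whichever instrument counts it.

Calculate background copies / (background + transporter copies) for each replicate and stage, including a neutral-target control to separate out your transporter's effect. If the control's share drops or scatters more than in blood, change the female line. Prefer Δhap2, but pilot it through to glands, since the evidence is limited.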